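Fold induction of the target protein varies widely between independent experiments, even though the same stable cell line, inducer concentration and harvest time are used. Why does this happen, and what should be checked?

The likeliest cause is variation in the uninduced baseline. Fold induction divides by a small number that is often close to background, so a basal signal moving from 1 to 3 turns 100-fold into 33-fold with no change in induced expression. First compare the induced and uninduced values separately, ideally by rerunning saved lysates on one blot with a dilution series and total protein normalisation.

If the variation disappears, it came from the measurement, usually background subtraction, transfer or saturation. If only the baseline moves and is barely detectable, report induced expression relative to a common reference lysate. Real changes in leakiness suggest the medium, so use one serum lot, tested as tetracycline-free for Tet systems.

If the induced level varies, check cell state and inducer next. Standardise seeding density, time since feeding and passage range, and test for mycoplasma. Use fresh, single-use inducer aliquots, protected from light where needed. A decline with passage suggests silencing or overgrowth by poor expressers, which immunofluorescence or flow cytometry will reveal as a growing negative fraction. Thaw an early vial and maintain selection, then sort or reclone if necessary.

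If it remains unexplained, measure the transcript. Consistent mRNA induction with variable protein points to turnover or extraction, so harvest quickly with fresh protease inhibitors and compare against direct lysis in SDS buffer.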